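"These progenitors make hardly any dendritic cells." That is what you might say of mouse granulocyte-monocyte progenitors after the standard week in culture. You would be wrong, because their yield peaks beyond two weeks, probably owing to the intermediate stages they must complete.

Or you might say, "This bone ceramic leaves blood cells intact," after an hour's test. Give a reactive ceramic a day and many cells may burst, perhaps from released ions or rising pH. The mechanisms differ, but twice you have stopped watching too soon.

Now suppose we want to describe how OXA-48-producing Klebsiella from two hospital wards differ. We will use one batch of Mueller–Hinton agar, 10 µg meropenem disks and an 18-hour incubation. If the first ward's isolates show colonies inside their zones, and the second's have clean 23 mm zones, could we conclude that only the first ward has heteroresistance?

Again we have one early look, which can make a difference in speed seem a difference in kind. The second ward's survivors could be our slow progenitors, and its clean zones our reassuring one-hour test. We might report a contrast that vanishes tomorrow.

So those isolates are undetermined. OXA-48-like producers can take 40 hours to reveal colonies that are invisible overnight. Photograph the plates, return them to 37 °C, and compare the wards at 40 hours. Couldn't the drug simply wear out? To check, include from the outset a susceptible strain and a meropenem disk with the enzyme blocker avibactam, and see whether both zones are still clean at that final reading.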